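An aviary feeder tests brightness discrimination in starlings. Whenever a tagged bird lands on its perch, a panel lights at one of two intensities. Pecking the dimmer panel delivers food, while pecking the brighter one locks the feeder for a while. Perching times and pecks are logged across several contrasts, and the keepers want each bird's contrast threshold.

Suppose a share s of landings are momentary stopovers unrelated to feeding. Any true withholding probability p then appears as s + (1 − s)p. False alarms climb, and their gap from hits narrows by the factor 1 − s, so d′ falls and thresholds look too high.

Because stopovers are short, seek a distinct, peckless early peak in perching times with the dim panel. If one exists, remove all landings up to its end, using that single limit for both intensities. Show filtered and unfiltered thresholds together, since some prompt takeoffs are true rejections of the bright panel.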